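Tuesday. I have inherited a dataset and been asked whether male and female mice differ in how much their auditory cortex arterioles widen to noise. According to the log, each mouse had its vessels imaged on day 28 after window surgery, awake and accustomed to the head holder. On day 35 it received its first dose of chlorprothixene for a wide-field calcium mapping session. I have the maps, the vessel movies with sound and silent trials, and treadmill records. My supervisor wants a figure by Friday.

Seeing chlorprothixene in the log makes me check the dates. When it is on board during vessel imaging, it can all but erase dilation while the wide-field calcium response still looks fine. Two groups could then seem alike just because neither responds. If that had happened, I would be asking for new recordings, either awake or on about 1% isoflurane alone, keeping below the roughly 1.5% where blunting is reported.

But the first dose came a week after the vessel movies, so it cannot have touched them. The diameters come from awake animals, and I only need the later maps to tell me where the responsive cortex is. I can analyse these data in the normal way.

First, I will register each map to the surface vessel pattern and pick arterioles inside the responsive area, leaving out veins. I will make sure the sexes contribute similar vessel sizes and depths, because a mismatch could masquerade as a sex difference.

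Next, with the sex labels hidden, I will remove trials with running or bad motion, extract diameters, and average each vessel's trials around sound onset. My baseline will be the mean diameter just before the sound, and I will use one ordinary awake peak window throughout. Dilation is then 100 × (peak − baseline) / baseline. I will also tabulate resting diameter, onset time and time to peak.

Labs do not all agree on how these responses behave, with or without sedation, so I will check my own traces. The peaks should fall inside my window, and the sound responses should clearly exceed what the same calculation gives for silent trials.

Finally, I will average within each mouse and plot males against females, with a confidence interval for the difference. Nothing here calls for a drug correction or a repeat experiment.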